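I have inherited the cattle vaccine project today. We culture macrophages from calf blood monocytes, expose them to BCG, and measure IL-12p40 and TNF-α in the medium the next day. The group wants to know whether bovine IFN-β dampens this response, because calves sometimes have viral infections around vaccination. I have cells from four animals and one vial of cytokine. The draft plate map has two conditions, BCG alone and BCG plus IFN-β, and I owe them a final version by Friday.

The map does not say when the IFN-β goes in, and that could decide the answer. In mouse macrophages infected with M. tuberculosis, addition near infection lowers p40 and TNF-α, but an 8–12 h head start raises them. I cannot reason from IL-10 being suppressive, because it rises under both schedules. With one addition time, I might report a feature of my timetable as a general property of interferon.

The evidence for that reversal is narrow, and I am changing both species and stimulus. I therefore need to measure the timing curve myself.

First, I will split each calf's cells into groups receiving one fixed dose at 12, 8, 4, 2 or 0 h before BCG. Each group gets partner wells given vehicle at the same moment.

Second, I will add BCG to all of them together and harvest together at 24 h. I will leave the IFN-β in throughout, since washing only some groups would confuse early exposure with continued exposure.

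Third, I will assay p40, TNF-α, IL-10 and IL-1β. If cattle resemble mice, IL-1β suppression should fade at the longest lead without turning into enhancement.

Fourth, I will divide each treated concentration by its vehicle partner's and plot that ratio against lead time. Independent runs with different calves will give me the effect size and any point where the curve crosses one. I can call it a reversal only if simultaneous addition suppresses p40 in those same runs.

Fifth, I will repeat the schedules with IL-10 neutralization and a control antibody. Blocking IL-10 raises the baseline, so I must compare proportional changes.

Any question about the cells' own interferon needs a separate receptor-blocking experiment, as losing the signal need not mirror adding it. My report will give an answer for each schedule, without treating p40 as bioactive IL-12p70 or as evidence of protection in calves.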